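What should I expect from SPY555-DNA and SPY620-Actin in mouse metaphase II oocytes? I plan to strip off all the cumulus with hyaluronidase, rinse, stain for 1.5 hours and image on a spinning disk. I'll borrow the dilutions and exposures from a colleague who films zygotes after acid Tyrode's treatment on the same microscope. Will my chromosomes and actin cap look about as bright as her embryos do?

Best answer: Most people would worry about brightly stained cumulus nuclei obscuring the egg, but you are removing those cells completely.

I'd look instead at the borrowing of settings from cells that have had an outer layer taken off. A recipe's performance belongs to the whole preparation, and a layer can't be assumed irrelevant just because small molecules pass through it.

Her zygotes have lost the zona pellucida, while your oocytes will keep theirs. In mouse zygotes, acid removal is reported to make labeling with these dyes much stronger. That comes from one laboratory, with no measured gain and no known cause, so for oocytes it's only a suspicion. My guess is that yours will look dimmer, and you might mistake a poorly labeled cap for a poorly developed one.

Test this before adding dye or laser power. Put half of a batch through acid Tyrode's, retrieve the oocytes as soon as the zona dissolves, and wash them gently several times. Stain both halves in parallel, starting with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, without oil. Compare background-subtracted intensities at identical, unsaturated settings, and check that the treated eggs remain in metaphase. If they are healthy and clearly brighter, remove the zona whenever you need the signal, and set your exposures on oocytes treated the same way.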